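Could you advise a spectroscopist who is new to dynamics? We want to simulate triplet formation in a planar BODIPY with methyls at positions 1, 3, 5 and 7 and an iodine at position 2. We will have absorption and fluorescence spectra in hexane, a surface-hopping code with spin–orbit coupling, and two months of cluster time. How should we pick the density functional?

It will be tempting to pick whichever reproduces your spectra. But those report on the states that absorb and emit, and your process also depends on states that do neither appreciably. Whenever a method is selected on one class of states, its errors in another class go unpunished, and the apparent winner may be the worst for the job.

Here the spectra would probably favour B3LYP, which handles the bright ππ* singlets well. Yet these barely couple to the nearby ππ* triplets. Strong coupling requires a change between perpendicular p orbitals on the iodine, and excitations from its in-plane lone pair provide that. These nπ* states involve charge transfer, which functionals with little exact exchange make too cheap. Expect B3LYP to put the lowest nπ* triplet roughly 1 eV or more too low. You would overstate its mixing with the low states, and might misjudge how the triplet forms.

So make the dark states your test. At the ground-state geometry, compute roughly ten singlets and ten triplets with ADC(2), and go higher if you haven't reached the nπ* states and the excitations into the C–I σ* orbital. Run the candidates, including M06-2X and Tamm–Dancoff BHLYP, with an identical triple-zeta basis and iodine pseudopotential. Pair the states by their orbitals, since root numbers will differ. Discard functionals that badly underestimate the nπ* or σ* energies, and rank the others on ordering and energies in both spin manifolds. Tolerate an S1 that is 0.4 eV or more too high, and carry every strongly coupled high state into the trajectories.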